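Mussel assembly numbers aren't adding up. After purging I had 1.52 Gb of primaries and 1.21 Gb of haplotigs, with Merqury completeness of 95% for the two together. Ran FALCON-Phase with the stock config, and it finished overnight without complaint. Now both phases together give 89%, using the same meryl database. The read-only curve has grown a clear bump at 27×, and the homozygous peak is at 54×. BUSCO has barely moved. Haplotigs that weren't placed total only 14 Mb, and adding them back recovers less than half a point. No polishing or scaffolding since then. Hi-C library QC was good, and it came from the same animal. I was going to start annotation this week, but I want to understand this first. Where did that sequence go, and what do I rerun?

Most likely it was trimmed from haplotigs that were placed. By default, FALCON-Phase keeps only the span of each haplotig that aligns to its primary, so unaligned ends are left out of both phases. Mussels are especially vulnerable because their haplotypes differ by so many large insertions. The 27× bump is the signature of lost heterozygous sequence, and BUSCO stays flat because conserved genes still have a primary copy. Hi-C errors would only swap sequence between phases, leaving combined completeness intact.

Check this before rerunning anything. Sum the haplotig lengths going in and compare them with the haplotig pieces in the minced FASTA, allowing for the unplaced 14 Mb, then run Merqury on all the minced sequence. About 89% there puts the loss in placement or mincing. Extract the haplotig intervals outside the placements with bedtools complement and add them to your two phases. A return to about 95% confirms the cause.

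If the minced sequence still scores 95%, look instead for blocks or contigs omitted from the final output, and rerun that step. Also confirm that the config pointed to the complete purged files, with haplotig names matching the right primaries.

For trimming, edit the script that converts alignments into placements so that every placed haplotig starts at zero and ends at its full length, still using the alignment to locate it on the primary. Looser alignment cannot recover ends that have no counterpart there. Try a few badly affected contigs first. Inspect any delta-filter step, because global filtering discards inverted and rearranged matches, and split haplotigs at rearrangements where long reads support it. Then rerun placement, mincing, Hi-C mapping and phasing in a fresh directory. You don't need to reassemble or repurge. Aim for completeness within about half a point of 95%, with the bump nearly gone, and check duplication within each phase.

Retained ends may still be misplaced or misphased, so check important ones with spanning reads. Keep any segments you cannot place and the unplaced 14 Mb as an unphased alternate set, and annotate it alongside both phases. Emit pseudohaplotypes for annotation and unzip-style output for comparing haplotypes, since pseudohaplotypes copy primary sequence wherever a haplotig is lacking and can hide hemizygosity. Hold gene annotation until the rerun passes, because hemizygous genes are the ones you would miss, but you can build the repeat library now.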